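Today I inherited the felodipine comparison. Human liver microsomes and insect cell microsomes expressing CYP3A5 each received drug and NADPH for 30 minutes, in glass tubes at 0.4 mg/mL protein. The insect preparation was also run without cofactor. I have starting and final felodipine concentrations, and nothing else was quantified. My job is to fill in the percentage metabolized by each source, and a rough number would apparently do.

I cannot give even a rough liver number. Hydrophobic drugs can disappear without being metabolized, by amounts differing by tens of percentage points between preparations, even with identical glassware and protein levels. Subtracting the insect background could manufacture the whole liver result. I will enter liver parent recovery and mark metabolism undetermined.

Next I will run both sources with and without NADPH, calculating 100 × (parent without − parent with) / starting parent for each. How often backgrounds diverge is poorly known, but those replicated pairs will show whether mine do.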